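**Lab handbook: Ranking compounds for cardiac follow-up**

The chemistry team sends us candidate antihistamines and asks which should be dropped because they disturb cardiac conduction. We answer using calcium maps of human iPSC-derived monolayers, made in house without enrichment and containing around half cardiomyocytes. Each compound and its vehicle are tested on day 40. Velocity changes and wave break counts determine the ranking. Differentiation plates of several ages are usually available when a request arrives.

1. **Make assay sheets only from cultures aged 12-18 days that beat in a coordinated way.** Older stock promises quicker answers, but after about day 20 it tends to reconnect badly, producing wave breaks that could condemn a harmless compound.
2. Fix one transfer day, normally 15, for all groups, so that preparation cannot drive the ranking. Reserve undissociated wells for reference.
3. To limit damage, use about 5 minutes of TrypLE at 37°C, then seed on Matrigel in RPMI/B27 plus 10 µM Y-27632.
4. Leave the sheets there until day 40. This covers the required 10 days of recovery and avoids a late dissociation.
5. Before dosing, demand 1:1 capture and continuous fronts at 60 and 100 bpm, because slow pacing can hide defects. Check velocity and maximum capture rate against the reference wells.
6. Rank compounds by change from baseline relative to vehicle, which accounts for drift.
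7. Qualify new lines with transfers on days 14, 18 and 24, all mapped on day 40, because this window has been checked in few lines.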